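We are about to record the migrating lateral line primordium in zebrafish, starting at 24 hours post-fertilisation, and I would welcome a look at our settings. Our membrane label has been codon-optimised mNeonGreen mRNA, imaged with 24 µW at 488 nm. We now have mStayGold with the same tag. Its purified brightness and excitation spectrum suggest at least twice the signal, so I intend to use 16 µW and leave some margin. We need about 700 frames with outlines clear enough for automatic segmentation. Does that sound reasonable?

Keep the laser at 24 µW, and change it only if reference-normalised brightness in your embryos supports doing so. With this kind of construct and stage, mStayGold is about as bright as mNeonGreen at 488 nm. At 16 µW, you would lose roughly a third of the signal your segmentation relies on.

Purified-protein calculations can overstate the embryo signal of StayGold monomers roughly 1.5- to 3-fold. Folding, maturation and persistence all affect signal, although nobody has established what causes this shortfall. You have still chosen well, because mStayGold bleaches much more slowly. Its relatives are also photostable, but StayGold-E138D needs about double the power and mBaoJin needs some increase.

These starting values rest on a single confocal system, so confirm them on yours.

1. Check that both green constructs share their codon optimisation as well as their tag.
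2. At the one-cell stage, inject about 40 pg of either one together with 40 pg of mScarlet3 mRNA bearing that tag. This lets you cancel out differences between injections.
3. At 24 hours, acquire three fields from each of about 20 embryos per construct without altering any settings.
4. Remove each channel's laser-off background, take mean green over mean red, and average to one value per embryo.
5. Test for a difference with Kruskal–Wallis, followed by Dunn's test if you add more candidates. Define B as the mean mStayGold ratio over the mean mNeonGreen ratio, or 1 when they are indistinguishable.
6. Set the power to 24 µW divided by B, staying below saturation, and verify that raw counts and segmentation match your usual standard.
7. Run triplicate recordings of several hundred frames at several powers. Scale each to its first frame, and compare those that began with equal signal.

Note the power leaving the objective and the area scanned. Zooming in on the primordium until the area is a quarter as large raises average irradiance fourfold.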